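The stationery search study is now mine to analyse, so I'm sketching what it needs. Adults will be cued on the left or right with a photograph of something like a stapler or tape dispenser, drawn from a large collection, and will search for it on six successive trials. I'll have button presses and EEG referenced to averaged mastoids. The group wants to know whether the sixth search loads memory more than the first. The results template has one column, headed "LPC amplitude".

The cues are photographs of objects, and that changes what I can do with this column. With such cues, adults' voltage at 475–700 ms generally sits below zero and moves upward over repetitions, while response times, errors and contralateral delay activity (CDA) go down. Under the heading "LPC amplitude", everyone would take that for increasing load.

So I need to see the waveforms first, checking their sign at Fz, Cz and Pz and their spread over the scalp. I'll use a 200 ms pre-cue baseline and bins of presentations 1, 2, 3–4 and 5–6. The N2 gets its own mean at Cz over 200–250 ms. So does the N400 over 350–450 ms, since it is most negative on first viewing.

The real answer needs CDA, contralateral minus ipsilateral at PO7/8 and P7/8 over 300–1000 ms. Smaller CDA with better performance weighs strongly against a heavier sixth search. I'll retitle the existing column "Cz voltage, 475–700 ms", add columns for CDA, response time and accuracy, and answer the group from those three.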